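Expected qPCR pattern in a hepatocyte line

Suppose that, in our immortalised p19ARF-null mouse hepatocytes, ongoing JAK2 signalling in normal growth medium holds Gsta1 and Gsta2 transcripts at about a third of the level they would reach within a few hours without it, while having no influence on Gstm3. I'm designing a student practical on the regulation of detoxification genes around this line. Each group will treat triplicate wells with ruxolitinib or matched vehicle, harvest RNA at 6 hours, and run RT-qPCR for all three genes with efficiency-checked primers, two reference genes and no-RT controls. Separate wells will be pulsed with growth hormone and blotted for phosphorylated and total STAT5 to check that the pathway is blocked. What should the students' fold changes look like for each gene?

Relative to vehicle, Gsta1 and Gsta2 should each rise about threefold, while Gstm3 should stay near a fold change of 1.

Ruxolitinib inhibits JAK2 rapidly, lifting the repression that holds the two Gsta transcripts at a third of their unrestrained level. Since they recover within a few hours, a 6-hour harvest should capture essentially the whole rise. With efficient primers, that means a ΔΔCt of about −1.6 for each and about zero for Gstm3, with scatter of a few tenths of a cycle. On the blot, growth hormone should give a clear phospho-STAT5 band in vehicle wells and little or none with ruxolitinib, while total STAT5 stays similar.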